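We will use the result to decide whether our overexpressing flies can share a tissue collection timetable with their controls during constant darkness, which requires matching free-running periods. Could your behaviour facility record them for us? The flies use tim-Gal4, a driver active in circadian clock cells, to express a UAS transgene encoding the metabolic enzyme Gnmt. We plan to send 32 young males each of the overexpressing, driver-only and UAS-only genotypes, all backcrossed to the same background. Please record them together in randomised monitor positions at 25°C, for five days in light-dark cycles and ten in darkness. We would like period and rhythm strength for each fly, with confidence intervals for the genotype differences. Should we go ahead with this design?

Gnmt consumes S-adenosylmethionine and produces S-adenosylhomocysteine, which inhibits methyltransferases. Since methylation influences clock speed, overexpression could really change the period. That is the question being asked, however, and recording these genotypes together tests it directly. Effects of Gal4 itself or of the UAS insertion are covered by the two parental controls and the shared background.

I next wonder about small differences accumulating. Flies whose periods differ by 0.2 hours drift one hour apart in five days, so a nonsignificant comparison alone would not justify a common timetable. If the standard deviation between flies is around 0.4 hours and 28 per genotype give usable records, the standard error of a difference is about 0.11 hours. The 95% interval is then roughly 0.2 hours either way, equivalent to under half an hour of drift after two days or about two hours after ten. That is useful precision, and the requested confidence intervals let the group judge it against their own collection schedule.

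The rhythm may also change during recording. There can be brief transients after the lights go off, and because the tim promoter cycles, transgene expression may cycle too. But five days of entrainment gives a settled starting point, ten days of darkness is enough to estimate a stable period, and any expression cycling will also be present in the collected flies. Weakening rhythms could make period estimates unreliable, but the rhythm strength reported for each fly will expose that.

Finally, locomotion mainly reports the brain pacemaker, while peripheral clocks tend to damp in darkness. This would matter for a claim about molecular phase in a particular tissue, but the stated criterion is matching free-running periods, for which activity is the appropriate standard measure. Young males should comfortably last fifteen days, without larvae disturbing the recordings.

None of these concerns gives me a reason to alter the design, and I am confident it suits the decision. Go ahead as planned.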